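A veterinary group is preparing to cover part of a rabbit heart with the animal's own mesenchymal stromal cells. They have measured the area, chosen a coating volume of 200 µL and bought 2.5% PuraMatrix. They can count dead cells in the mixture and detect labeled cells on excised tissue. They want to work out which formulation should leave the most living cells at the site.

Living cells delivered equal cells applied × fraction retained × fraction of retained cells alive. A formulation must therefore protect both fractions.

Neutralizing with NaOH lowers survival, probably through the compact aggregates it creates. Sonicating those aggregates restores survival but sends one-hour retention toward zero, even if the material grips a slide. Either route reduces the product. Untreated peptide instead gels gradually on meeting salt, probably gaining cohesion as it assembles on the heart. Its pH of 4–5 after mixing costs little viability over an hour in rat marrow or human amnion stromal cells. It follows that the base should be omitted.

Concentration is then bounded by poor hold below 0.8% and cell injury from 1.2%, with 0.8–1.0% the working range. Choosing 0.9% gives a stock volume of 200 × 0.9 ÷ 2.5 = 72 µL. Thin the untreated stock by sonication and add 28 µL of 36% sucrose to that volume. At surgery, mix gently with 100 µL of cells in Hanks' balanced salt solution and dispense dropwise.

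Both fractions need confirming in rabbits. Stain for death at 10 and 60 minutes alongside saline controls, and measure retention after an hour with the chest closed.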